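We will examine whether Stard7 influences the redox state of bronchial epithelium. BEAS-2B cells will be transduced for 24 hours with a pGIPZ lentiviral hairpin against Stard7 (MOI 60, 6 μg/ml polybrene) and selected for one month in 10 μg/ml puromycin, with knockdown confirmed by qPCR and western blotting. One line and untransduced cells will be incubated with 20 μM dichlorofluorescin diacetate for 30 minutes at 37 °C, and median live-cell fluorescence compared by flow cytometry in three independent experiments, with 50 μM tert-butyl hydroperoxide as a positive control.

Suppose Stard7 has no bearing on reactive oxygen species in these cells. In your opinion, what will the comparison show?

The comparison depends on green fluorescence coming only from oxidised probe, and here it will not. The pGIPZ vector expresses TurboGFP from the same transcript as the puromycin resistance gene and the hairpin. TurboGFP and dichlorofluorescein are both excited at 488 nm and collected in the same channel, with spectra too similar for ordinary compensation to separate. Transduction at an MOI of 60 and a month in strong puromycin should leave a population with substantial GFP, whereas the untransduced cells have none.

This added signal will recur in all three experiments. Neither confirming knockdown nor seeing a response to tert-butyl hydroperoxide will reveal its source. Running both lines without dye would show its size, but the better design uses a spectrally separate probe, such as CellROX Deep Red, and a non-silencing pGIPZ line selected in parallel.

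As planned, the knockdown line will most likely show higher median fluorescence even though Stard7 has no effect, and the GFP signal could easily be mistaken for increased reactive oxygen species.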